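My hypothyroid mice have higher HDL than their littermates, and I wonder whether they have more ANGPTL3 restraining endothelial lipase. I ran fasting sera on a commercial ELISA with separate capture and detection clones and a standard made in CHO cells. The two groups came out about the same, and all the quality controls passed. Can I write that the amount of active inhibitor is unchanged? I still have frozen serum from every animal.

Best answer: Not yet, because equal totals can hide unequal amounts of trimer, the form that inhibits endothelial lipase. Your kit also counts monomers. In human serum, apparently inactive full-length monomer seems to predominate, while cell-made standards are mostly trimer, so such kits can overstate the active pool more than twofold. The evidence is thin, and you need to check whether mice behave similarly.

Take one monoclonal against the mouse N-terminal domain and use it for both capture and detection. A monomer's only epitope is occupied on capture, leaving oligomers to give the signal. Calibrate with wild-type protein checked on a blue native gel.

Next, run pooled serum over Superdex 200. The new assay should find one early peak, while your kit should also find any later monomer. Added wild type should enlarge the early peak, whereas a trimerisation-defective mutant should raise essentially only the kit's signal. Check ANGPTL3/8 cross-reactivity too.

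Then compare trimer concentrations between groups, reporting total, the trimer-to-total ratio and ANGPTL3/8 alongside.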